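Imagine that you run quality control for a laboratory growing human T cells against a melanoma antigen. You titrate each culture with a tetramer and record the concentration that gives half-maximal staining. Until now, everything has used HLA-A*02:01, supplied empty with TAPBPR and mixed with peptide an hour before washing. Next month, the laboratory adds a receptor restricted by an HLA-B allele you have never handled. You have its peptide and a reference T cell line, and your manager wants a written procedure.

Before you copy the old procedure, ask whether that hour belongs to the technique or to the allele. HLA-A*02:01 can shed TAPBPR that quickly. Mouse H-2Dd does not, even with a high-affinity peptide, and no amount of filtering removes chaperone that is still bound. Expect to need two to three times as much of such a reagent, which could make you reject a good culture. That figure comes from a single peptide, so you must test your own system.

First, confirm that your empty HLA-B molecule binds TAPBPR. Then give it a whole night at 4 °C with peptide in tenfold molar excess over monomer. This is the step that matters most. In the morning, block for an hour at room temperature with tenfold excess biotin, and pass about 1,000 volumes of PBS through a 100 kDa filter. Run what remains on a denaturing gel beside a sample given no peptide. You want the 45–50 kDa TAPBPR band gone. Finally, titrate on your reference line against refolded and irrelevant-peptide tetramers. Write in a shorter incubation only after a time course shows complete loss of that band.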